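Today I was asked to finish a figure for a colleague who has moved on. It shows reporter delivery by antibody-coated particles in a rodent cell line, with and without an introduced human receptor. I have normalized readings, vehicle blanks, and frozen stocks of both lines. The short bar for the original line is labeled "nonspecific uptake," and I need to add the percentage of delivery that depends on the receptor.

What justifies that label? These cells lack the human receptor, but they may make an ortholog that our antibody binds. A negative result in mouse would not cover other rodents. Cetuximab, for instance, misses mouse EGFR yet can block low-level delivery into hamster cells. That evidence is narrow and may not extend to our antibody, so I need to thaw the cells.

Each line gets vehicle, particles alone, and particles with free antibody against the same epitope. I will titrate that blocker to maximal inhibition, add it an hour beforehand, and leave it there. With blanks removed, my percentage is 100 × (U − B)/U, where U is unblocked and B is blocked in the same line. Subtracting the existing bars would only give the gain from the human receptor.

The percentage may hardly move, but the label could be wrong. If the short bar shrinks repeatedly with blocker and holds with an isotype control, I will stain for the ortholog and seek confirmation by knockdown. Meanwhile, I am relabeling it "independent of the human receptor."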